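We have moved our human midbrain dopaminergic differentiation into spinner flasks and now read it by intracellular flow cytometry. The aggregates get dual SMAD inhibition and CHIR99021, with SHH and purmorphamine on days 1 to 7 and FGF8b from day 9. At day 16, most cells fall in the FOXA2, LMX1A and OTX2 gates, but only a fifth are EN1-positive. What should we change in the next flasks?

Keep 2 µM purmorphamine in until day 16. FOXA2 spreads before Hedgehog stimulation has finished its work, and longer exposure can markedly raise EN1 while your other three gates stay flat. The evidence is limited and may not transfer to spinners, so pair extended flasks with day 7 withdrawal in at least three differentiations, matching everything else, including harvest day. Score EN1/LMX1A double-positive events among all viable single cells. Adopt whichever duration consistently scores higher, provided FOXA2 is preserved and the EN1 cells also carry OTX2, since anterior hindbrain expresses EN1 too.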